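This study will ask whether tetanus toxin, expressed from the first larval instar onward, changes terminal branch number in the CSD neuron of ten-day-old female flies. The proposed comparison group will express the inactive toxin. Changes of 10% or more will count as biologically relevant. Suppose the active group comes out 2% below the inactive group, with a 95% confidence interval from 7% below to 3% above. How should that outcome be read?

**Interpretation.** That outcome would show that the two toxin lines are within 10% of each other. It would not place either within 10% of normal, because a change common to both drops out of the comparison. The inactive construct can itself slightly affect CSD branching over such a long exposure, although support for this is sparse and the reason is unknown.

**Groups and scoring.** We will therefore raise a concurrent reporter-only group with the same driver. A scorer unaware of genotype will count terminal branch points in one singly labeled neuron per fly, recording dendritic points separately.

**Estimates.** We will report active minus reporter-only, inactive minus reporter-only and active minus inactive. Each will be expressed as a percentage of the reporter-only mean, with a 95% interval. No assumed offset will be applied to the control.

**Decision rule.** If both toxin lines depart similarly from reporter-only flies, we will report a shared change of undetermined cause. An interval that straddles a 10% boundary will leave relevance unresolved. We will conclude that there is no relevant change only if the active minus reporter-only interval lies wholly between −10% and +10%.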